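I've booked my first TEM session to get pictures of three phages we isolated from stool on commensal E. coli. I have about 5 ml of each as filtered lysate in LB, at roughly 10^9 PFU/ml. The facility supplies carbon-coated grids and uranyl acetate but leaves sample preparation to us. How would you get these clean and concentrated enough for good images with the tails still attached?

I'd pellet the phages gently and wash them in 0.1 M ammonium acetate, which removes LB components and leaves little residue. Your titer is borderline for easy imaging, so aim for at least 10^10 PFU/ml. Prepare them a day or two ahead:

- Keep 1 ml of each lysate in reserve. Spin the rest in microfuge tubes at about 21,000 × g for 60 to 90 minutes at 4°C. Mark the outer wall, as the pellet may be invisible.
- Leave about 50 µl behind, add 1 ml of filtered ammonium acetate at pH 7, and spin again. Pool each phage's tubes and wash once more.
- Leave the final pellet in 30 to 50 µl overnight at 4°C, then flick gently. Vortexing and hard pipetting break tails.

Save the supernatants and spot-titer them if time allows. If most of the phage stayed there, spin longer.

At the facility:

- Ask to glow discharge the grids just before use, which greatly improves adsorption and stain spreading.
- Apply 3 to 5 µl to the carbon side for 1 to 2 minutes, then blot from the edge.
- Touch briefly to a drop of water, stain with 2% uranyl acetate for 30 to 45 seconds, blot and air dry. Avoid PBS, since phosphate precipitates the stain, and follow the facility's uranium handling rules.

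Look at one grid before making the rest. Search at about 20,000× and photograph at 50,000 to 100,000×, collecting 10 to 20 intact particles per phage for measurements. If particles are sparse, adsorb for 5 to 10 minutes. If the background is dirty, add more rinses.

If you see loose tails or empty heads, exchange the reserve into SM buffer without gelatin using a 100 kDa centrifugal filter at about 2,000 × g, and rinse only briefly before staining. Bring a little untreated lysate too, as a long adsorption can rescue the session.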